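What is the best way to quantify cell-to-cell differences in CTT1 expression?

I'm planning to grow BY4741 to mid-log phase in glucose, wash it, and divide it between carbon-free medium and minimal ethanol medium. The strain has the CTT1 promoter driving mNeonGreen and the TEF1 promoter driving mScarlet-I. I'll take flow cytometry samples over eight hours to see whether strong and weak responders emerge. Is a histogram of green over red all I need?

No. In both of those media, an abrupt shift makes mNeonGreen dim and heterogeneous even when its promoter is constitutive. mScarlet-I holds up, so your histogram could show weak responders with no difference in CTT1 activity behind them. Exchanging the colours would leave you dividing by the faulty signal.

These shifts also strongly acidify part of the population, roughly a fifth without carbon. Acid may quench the green protein, although those cells also survive poorly and could be degrading or damaging it. You can avoid green without settling that question.

1. Rebuild the sensor so that CTT1 drives mScarlet-I, and remove the TEF1 red cassette. This is the change that matters most.
2. Revalidate it with a known stimulus, such as salt stress in glucose medium. A sensor can perform differently with a new fluorophore.
3. Prepare a separate control strain expressing both colours from matching constitutive promoters. Shift three cultures into each medium, and keep identically washed controls in plenty of glucose.
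4. View the control distributions before the shift and at 4 and 8 hours. Dim or uneven green, with red still following size, supports the red readout. If red also stops following size, trust neither measure. Keep green/red only where it stays one narrow peak at its initial value. These patterns tell you whether there is trouble, but not why.
5. If you exclude dead cells with a stain, choose something other than propidium iodide, which shares the red channel. Also remember that steady red can be old protein and does not demonstrate continuing transcription.
6. Gate single cells and calculate red fluorescence height / forward-scatter height (FSC-H) for each. Size tracks constitutive expression, so it takes over from your TEF1 reference.

People do use this readout, although it lacks a direct accuracy comparison with two-colour normalisation. Plot your histograms as red/FSC-H and look for responder groups there.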